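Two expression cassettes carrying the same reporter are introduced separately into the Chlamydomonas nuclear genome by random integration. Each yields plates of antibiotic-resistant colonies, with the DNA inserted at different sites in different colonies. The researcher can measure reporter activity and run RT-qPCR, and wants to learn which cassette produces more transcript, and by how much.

Often only a minority of colonies express. A pool's signal is then roughly f × m + b: the fraction expressing times their mean level, plus background. With small f, background can pull RT-qPCR ratios toward one, however many colonies are pooled, even while luciferase shows a difference.

So assay equal numbers first, about 160 per cassette. If few express, extract RNA from each cassette's five best retested clones. Report a top-expresser ratio, giving f separately. Support is limited and labs disagree, so check that your mRNA exceeds negative controls and tracks activity.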